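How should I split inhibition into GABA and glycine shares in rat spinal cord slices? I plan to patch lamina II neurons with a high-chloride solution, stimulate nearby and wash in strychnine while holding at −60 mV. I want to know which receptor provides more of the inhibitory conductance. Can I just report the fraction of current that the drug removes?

A synaptic current depends both on how much conductance opens and on how far the membrane sits from that current's reversal. Your fraction is a conductance share only if the two reversals match.

In mouse cochlear nucleus neurons filled with high chloride, GABA-A currents can reverse 10–15 mV more negative than glycine currents, and as much as 30 mV or so below the Nernst prediction. A substantial input then looks tiny if you hold near its reversal. Reports from different labs are mixed, and that finding does not establish a gap in your neurons, so run this pilot on about five cells of each type.

1. Use a caesium internal containing 3 mM QX-314, with excitation blocked.
2. Stimulate at voltages from −107 to +13 mV in shuffled 10 mV increments. Collect four repeats, leaving 10 seconds between trials. Allow about nine minutes.
3. Run the series again in 2 µM strychnine for the GABA-A curve, then confirm that adding 10 µM gabazine removes the remainder.
4. Subtract baselines and average over one fixed window, such as 4–20 ms after the stimulus. Correct voltages for junction potential and uncompensated series resistance.
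5. Subtract the strychnine curve from control to estimate glycine. This assumes that the recording is steady and the currents add linearly.
6. Read each reversal from the zero crossing and each conductance from the slope at −60 mV.
7. Record other cells on the same schedule without either antagonist to measure drift.

A gap exceeding drift and error means your fraction is biased, without telling you why. A component too small to resolve leaves the question open.

Slopes won't repair poor dendritic clamp, and their advantage in accuracy rests on theory so far. If the reversals clearly coincide, use your original design well away from that voltage. Otherwise, collect curves in every cell and report g_gly/(g_gly + g_GABA).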